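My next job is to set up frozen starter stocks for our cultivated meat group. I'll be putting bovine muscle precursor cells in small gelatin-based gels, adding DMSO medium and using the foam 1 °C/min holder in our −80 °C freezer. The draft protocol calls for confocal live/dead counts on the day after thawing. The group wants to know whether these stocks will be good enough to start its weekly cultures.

What do I actually need to show? Starter cells have to multiply, and one morning's viability tells me little about that. Stem cells frozen in a gel can look healthy at that point and then show flat density and increasing death. I don't know whether muscle precursors behave that way, so I'll sample at 96 hours as well as 24.

I'll need unfrozen gels from the same casting, total and dead nuclei from ten Z-stacks, and medium for an ELISA of something the controls secrete. I must measure the gels too, or I could mistake contraction for growth.

Then there's the holder. Its label isn't a measurement, and such holders can vary threefold in cooling time. I'll load it fully and log a vial of medium on a few runs. About half an hour from −10 to −40 °C sends me straight to the pilot. Much less means splitting the batch with a slower holder and changing over if that half recovers better.

I'll approve the stocks when I see growth, accumulating secretion and no rise in the dead fraction.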